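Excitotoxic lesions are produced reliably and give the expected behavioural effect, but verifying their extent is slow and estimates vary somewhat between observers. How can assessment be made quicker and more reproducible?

I would switch to measuring surviving tissue on NeuN-stained sections, using systematic sampling and point counting. Most disagreement comes from judging a vague lesion border, which NeuN sharpens by leaving glia unstained. Spared tissue is also easier to define and accounts for collapse of the damaged area.

- Fix the survival time, section thickness and staining protocol. For rats, 40 µm sections at one in six is a reasonable start. Aim for 8 to 12 sections through the target, with a random first section.
- Scan whole slides at low power with fixed settings. A 4× or 5× objective is usually enough for NeuN.
- Write a one-page rule sheet with example images, covering anatomical boundaries, partial cell loss and torn sections. Set inclusion criteria before anyone sees the behavioural results.
- Overlay a random grid in Fiji and count points on intact target tissue, spaced to give about 150 to 200 hits in an intact structure. Volume is the count multiplied by the area per point and the distance between sampled sections. Express each side as a percentage of the sham mean.
- Score blind, and have a second observer repeat about 20%. Aim for an absolute-agreement intraclass correlation above 0.9, and check for consistent bias between observers.

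For large or recurring studies, train a QuPath pixel classifier to recognise neuron-rich tissue, using several staining batches, and inspect every overlay. It takes some setting up but then runs in batches. Atlas registration with ABBA or QuickNII helps when you need damage by subregion, although collapsed tissue needs manual correction.

If you only need to include or exclude animals, a blinded rating at four or five fixed atlas levels is quicker and often sufficient. Point counting also works on existing Nissl sections, but check borders at high power, because low-power estimates can miss much of the lesion, especially after long survival. The size of this bias varies between labs and structures, so compare a few brains with NeuN. An adjacent GFAP series helps resolve doubtful borders.

Before switching, try the method on about ten archived brains spanning small to large lesions. That will expose ambiguous rules and give you a training set for new observers.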